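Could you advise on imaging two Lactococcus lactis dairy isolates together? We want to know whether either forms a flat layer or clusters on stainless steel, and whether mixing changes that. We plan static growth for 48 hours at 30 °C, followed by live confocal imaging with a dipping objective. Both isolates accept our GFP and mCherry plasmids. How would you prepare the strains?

Your way of recognizing each isolate will be inside it throughout the growth you want to measure. A passenger like that may change its host's behavior, and being harmless in one host doesn't make it harmless in the next. Should a plasmid make one of your isolates cluster, you would overstate its clumping, and might read its patches in the mixture as exclusion by its neighbor.

I can only suspect this in Lactococcus. The warning comes from limited evidence in Streptococcus mutans, where an mCherry construct can turn one clinical isolate's lawn into aggregates while another looks the same in either color. Why is unknown.

Put each plasmid into each isolate, giving four strains, and judge them by imaging, because normal growth and biomass can conceal altered structure. Grow them individually on your steel with both plasmid-free parents, on three independent occasions. Apply one spectrally distinct counterstain to everything and collect at least five stacks per coupon. Discard strains that repeatedly stray from their parent's coverage, cluster size or thickness beyond replicate variation, green ones included. Mix a surviving pair 1:1. If all four survive, run both color assignments, and the arrangement should follow the isolate.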